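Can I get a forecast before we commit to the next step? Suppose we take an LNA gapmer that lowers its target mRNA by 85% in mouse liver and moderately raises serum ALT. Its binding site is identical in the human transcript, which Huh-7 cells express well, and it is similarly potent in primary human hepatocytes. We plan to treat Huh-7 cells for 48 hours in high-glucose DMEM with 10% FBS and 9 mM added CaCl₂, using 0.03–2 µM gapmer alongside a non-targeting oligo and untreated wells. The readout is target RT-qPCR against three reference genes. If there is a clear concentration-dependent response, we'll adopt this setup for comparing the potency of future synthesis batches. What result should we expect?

The gapmer already works in mouse liver and human hepatocytes, and Huh-7 cells express the matching transcript. Sequence recognition and RNase H cleavage are therefore unlikely obstacles. What remains is delivery, because hepatoma lines generally take up naked oligonucleotides less productively than primary hepatocytes do.

Your medium changes that balance. DMEM contains about 1.8 mM calcium and 0.9 mM phosphate, so the addition brings calcium near 11 mM, well beyond calcium phosphate saturation. Serum proteins should restrain the resulting particles to small sizes, and these conditions should favor productive uptake. Calcium also greatly exceeds the roughly 30 µM of backbone charge at your highest dose, so the oligo cannot use it up.

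Now count molecules. Even 30 nM in half a millilitre supplies about ninety million copies per cell for a hundred thousand cells. If just one in ten thousand reaches the cytosol or nucleus, thousands of reusable gapmers face perhaps hundreds of transcripts. Activity could thus begin at your lowest dose. Delivery and cleavage take hours, while division dilutes the drug only once every day or so, leaving 48 hours ample for knockdown.

The ALT rise raises the possibility of toxicity masquerading as potency. But moderate liver injury in an animal does not imply extensive cell death within two days, and three reference genes should absorb simple cell loss. The non-targeting oligo will expose general effects of the chemistry in this medium. Complete saturation across the range also seems unlikely, since endosomal escape remains inefficient and your doses span nearly seventyfold.

I expect clear concentration-dependent knockdown, reaching roughly 70 to 90 percent at the top, with half-maximal activity in the tens to low hundreds of nanomolar and little response to the control oligo. Plan on adopting the setup, running this batch as a reference on every future plate. I am quite confident of the response, and less certain of its midpoint.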